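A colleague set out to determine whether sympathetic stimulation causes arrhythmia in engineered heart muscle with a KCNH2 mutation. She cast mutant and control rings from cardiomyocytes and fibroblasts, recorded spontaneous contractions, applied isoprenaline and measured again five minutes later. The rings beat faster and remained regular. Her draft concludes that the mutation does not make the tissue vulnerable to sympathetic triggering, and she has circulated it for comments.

The conclusion goes beyond the experiment, which shows only how muscle responds to a beta agonist. A KCNH2 mutation can also render sympathetic neurons hyperactive. Activating such neurons can provoke irregular beats in the very tissue that isoprenaline makes more orderly.

To answer her question, she should join day-40 mutant sympathetic organoids to four-week rings and coculture them for six weeks. She needs wholly mutant and wholly control tissues, plus healthy muscle with mutant neurons, and enough spares to cover about a third not responding.

After a baseline at the calcium level for half-maximal contraction, she should deliver 30 µM nicotine in the presence of 100 nM atropine, which blocks cholinergic slowing. Waiting five minutes could miss the event, so the standard deviation of interbeat intervals should come from the first 30 seconds. A rise confined to tissues with mutant neurons, with visible extra beats, would support a neuronal trigger even if 1 µM propranolol failed to prevent it. Her existing rings can check for direct nicotine effects.

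This behavior is established for very few variants. Until she tests hers, the draft should leave sympathetic triggering open.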